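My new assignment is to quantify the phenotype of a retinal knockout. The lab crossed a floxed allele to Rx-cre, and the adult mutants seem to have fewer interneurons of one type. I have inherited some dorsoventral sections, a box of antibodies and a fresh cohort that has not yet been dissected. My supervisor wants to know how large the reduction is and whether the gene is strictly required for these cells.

Before counting anything, I need to know where the gene is actually gone. With this driver, recombination can be complete on the nasal side and patchy in the rest of the retina. The inherited slides would then miss the best tissue. For a cell-autonomous effect, the loss I measure is approximately the real loss multiplied by the fraction recombined, and counting more of those slides cannot remove that bias.

So I will start with the fresh cohort. Each eye gets an orientation mark before enucleation and a label saying left or right.

Next comes a map of the target protein on oriented wholemounts, backed by a reporter if one is available. I should not take the nasal pattern on trust, since it has little documentation across colonies. I will draw regions from the protein staining alone, because choosing places where cells look scarce would be circular. If deletion proves uniform, any consistently matched plane will do.

If the nasal bias holds, one eye from each mouse gets sectioned nasotemporally, through or close to the optic nerve head. My headline number will compare nasal mutant fields with nasal control fields equally far from the centre. Temporal fields get their own column.

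The other eye supplies totals. On the wholemount I will sample eight fields, one central and one peripheral in each quadrant, and multiply their mean density by retinal area. About 0.045 mm² per field suits common amacrine types, whereas sparse dopaminergic cells need a complete count. I will save the quadrant data, since the total blends deleted and mosaic regions.

I will use type-specific markers, because a broad one could hide selective loss, and verify any deficit with an independent marker. Possible indirect losses in other types need checking in every quadrant.

The survivors then address my supervisor's second question. Provided this type normally expresses the protein in adulthood, I will co-stain for it. Positive survivors escaped Cre, while negative ones show that the type can persist without it.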